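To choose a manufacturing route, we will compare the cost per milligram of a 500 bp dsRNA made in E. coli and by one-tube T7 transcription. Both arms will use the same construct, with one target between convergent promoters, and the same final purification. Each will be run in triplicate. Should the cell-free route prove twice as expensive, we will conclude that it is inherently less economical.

Review: Sharing a construct looks fair, but this one drives enzymes towards each other over the same DNA. Mutual obstruction can limit any such process, and its severity can depend on the surroundings. In vitro, convergent promoters give about three- to sevenfold less dsRNA than divergent ones, probably through polymerase interference. In E. coli, as it happens, they are the somewhat better layout at this length. You would therefore handicap only the cell-free arm, by enough that a twofold cost difference could vanish or reverse.

Keep the present construct for the bacteria, and give the cell-free arm a divergent one. It should have two outward-facing T7 promoters about 225 bp apart, each followed by its own target copy and three terminators, with the copies as direct repeats. Cut in the backbone, and use 250 fmol per 20 µL for two hours. Include DNase and RNase T1 in both the protocol and the budget, as trimming is what lets terminators give fewer apparent multimers than run-off. Then compare the routes by cost per milligram of purified, full-length duplex.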